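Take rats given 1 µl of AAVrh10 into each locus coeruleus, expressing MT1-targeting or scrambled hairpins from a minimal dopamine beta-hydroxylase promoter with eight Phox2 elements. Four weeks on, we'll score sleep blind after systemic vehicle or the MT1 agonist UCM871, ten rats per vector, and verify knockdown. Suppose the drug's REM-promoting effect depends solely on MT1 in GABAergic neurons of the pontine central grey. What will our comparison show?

Let's draw the locus coeruleus with the pontine central grey immediately beside it. A microlitre will not stay inside so small a nucleus, and AAVrh10 spreads well, so we should assume that some of the GABAergic neurons responsible for the drug effect take up vector. If they lost MT1, the response would shrink and we would wrongly credit the locus coeruleus.

But we need hairpin expression as well as entry. Our promoter depends on Phox2 transcription factors, which are present in noradrenergic locus coeruleus neurons. It can also work in some non-noradrenergic Phox2-positive cells, but those are largely glutamatergic or cholinergic, and we would not expect the central grey GABAergic population to drive it well. Some leak is possible at high vector copy number. To change our answer, though, it would have to remove much of the MT1 from a large fraction of the relevant neurons, and weak, scattered expression is unlikely to do that. We can look at the neighbouring GABAergic cells when we verify knockdown.

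We might also wonder whether losing MT1 in the locus coeruleus shifts baseline REM. Our vehicle recordings would reveal that, and it would take a large shift to leave no room for a drug response.

So we should see UCM871 increase REM over vehicle by about the same amount in the MT1-hairpin and scrambled groups, with no meaningful vector-by-drug interaction, despite verified knockdown in the locus coeruleus. We would correctly read that as evidence that normal MT1 levels in those noradrenergic neurons are not needed for the effect.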